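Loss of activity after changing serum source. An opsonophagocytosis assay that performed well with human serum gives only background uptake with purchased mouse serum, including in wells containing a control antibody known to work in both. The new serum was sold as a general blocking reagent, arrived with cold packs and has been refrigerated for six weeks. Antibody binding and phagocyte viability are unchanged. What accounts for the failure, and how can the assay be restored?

The mouse serum almost certainly lacks active complement. Serum sold for blocking is not handled to preserve it and may have been heat-inactivated. Mouse complement is especially labile, so six weeks of refrigeration would be enough to explain the failure, including that of the control antibody.

Replace it with complement-preserved mouse serum shipped on dry ice, or prepare it fresh. Clot the blood for about 30 minutes on ice, centrifuge at 4°C, and use it immediately or store single-use aliquots at −80°C. Thaw on ice and never refreeze. Start at 2.5%, which can be enough with human neutrophils despite mouse complement's reputation for weakness. Titrate up through 5, 10, 20 and 40% only if the control antibody barely exceeds background, and use buffer containing calcium and magnesium.

To confirm the cause, run the control antibody with the old serum, the replacement, the replacement heated at 56°C for 30 minutes, and the original human serum. Include no-antibody wells for each. Uptake that returns with the replacement and disappears on heating settles it. One extra well combining old mouse serum with human serum will reveal any inhibitor, such as azide preservative or competing mouse IgG.

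If fresh serum also fails, measure C3 deposition on the bacteria by flow cytometry. Good deposition points to the phagocytes, so try mouse neutrophils. With poor deposition, use human or baby rabbit complement if the species is not essential. It can matter when choosing antibodies for mice, since a human IgG1 that looks weak in human serum may be active in mouse serum.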